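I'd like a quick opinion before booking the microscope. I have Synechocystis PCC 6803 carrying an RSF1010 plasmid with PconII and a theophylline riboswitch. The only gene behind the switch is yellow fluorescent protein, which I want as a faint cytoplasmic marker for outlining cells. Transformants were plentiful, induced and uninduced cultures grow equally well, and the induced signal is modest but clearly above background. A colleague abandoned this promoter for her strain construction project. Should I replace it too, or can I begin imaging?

Begin imaging with the construct you have. PconII is a concern when it drives Cas9 for editing, because induced expression must then be sufficient to cut about twenty chromosome copies. Good growth on inducer would be a warning in that setting, and Ptrc with its leader and riboswitch B would be the better starting point.

Your switch controls only a fluorescent protein. It has no chromosomes to clear and should kill nothing, so equal growth and a modest signal are just what you want.

1. Grow three independent transformants with the antibiotic that maintains the plasmid.
2. Split each into induced and solvent-only cultures, using the theophylline dose that already works.
3. Include an empty-vector strain to measure pigment autofluorescence in the yellow channel.
4. Image all samples at the same culture density and time after induction, with identical exposure settings.
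5. Subtract background and check that cell outlines are clear without appreciable bleaching.

If they are, collect your data. The plasmid needs to stay, so no curing cassette is required.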